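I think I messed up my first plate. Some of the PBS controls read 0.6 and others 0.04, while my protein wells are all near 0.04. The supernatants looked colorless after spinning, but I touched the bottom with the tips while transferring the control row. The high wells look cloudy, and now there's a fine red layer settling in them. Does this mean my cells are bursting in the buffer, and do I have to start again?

No, your cells are almost certainly fine. The tips picked up some pellet, and those intact cells scatter light and raise the reading. Burst cells would give a clear pink supernatant that doesn't settle.

You can probably rescue the plate if it's still fresh:

1. Spin the cloudy samples at about 1,000 g for five minutes, ideally in a V-bottom plate or small tubes.
2. Transfer the top liquid to clean wells. Move the same volume from your other samples and controls too, because absorbance depends on liquid depth.
3. Read again. The high controls should now match the clean ones, which confirms carryover.

If they have been sitting for hours, simply exclude the cloudy wells, note why, and use the clean controls. You only need to repeat the plate if fewer than two or three good controls remain or your total lysis control failed. Provided that control read high, protein wells near 0.04 mean no detectable hemolysis.

Next time, take only about half the supernatant, pipetting slowly with the tips against the wall and well above the pellet. An extra reading at 700 nm will flag stray cells, since hemoglobin barely absorbs there.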